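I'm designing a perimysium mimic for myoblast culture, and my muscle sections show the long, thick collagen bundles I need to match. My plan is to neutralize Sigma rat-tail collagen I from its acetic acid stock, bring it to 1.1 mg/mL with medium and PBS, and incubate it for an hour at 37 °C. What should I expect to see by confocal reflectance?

Your dilute collagen has nothing crowding it as it assembles, so expect a mesh much finer than perimysium. Adding 8 kDa polyethylene glycol (PEG) can yield bundles on the scale you need.

Combine neutralized collagen at 2.25 mg/mL, volume for volume, with about 400 mg/mL PEG in PBS. That gives an estimated 100% fractional volume occupancy, at which heavier PEGs make smaller fibers. Keep your incubation, then rinse twice with PBS. Image cell-free gels at 0%, 50% and 100% occupancy, and move on to myoblasts once the bundles approach those in your sections.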